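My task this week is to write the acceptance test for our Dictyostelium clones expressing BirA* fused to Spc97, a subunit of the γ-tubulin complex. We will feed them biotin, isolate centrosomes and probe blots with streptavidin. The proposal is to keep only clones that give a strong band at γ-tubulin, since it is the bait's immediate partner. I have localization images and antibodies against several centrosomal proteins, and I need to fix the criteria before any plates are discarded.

The choice of γ-tubulin as the positive control stands out, because in Dictyostelium it takes up very little biotin, even with a ligase attached. Band intensity depends roughly on local amount times proximity times ability to accept biotin. Being next to Spc97 may not compensate for that last factor, so this rule could discard every good clone.

I will pass clones whose fusion reaches the centrosome and labels other proteins above a ligase-only control. The carboxylases around 77 and 80 kDa do not count. I will assign bands by realigning antibody and streptavidin strips cut from one membrane. I do not know how well Spc97 accepts biotin, so a dominant fusion band is only a provisional expectation. Clones that label nothing need checks of expression, enzyme activity and biotin supply.

If we need evidence for this particular pair, we should make γ-tubulin the bait. Specific Spc97 labeling would support proximity, and weak self-labeling beside strongly labeled neighbors would fit poor acceptance. Blanks in both directions would decide nothing.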